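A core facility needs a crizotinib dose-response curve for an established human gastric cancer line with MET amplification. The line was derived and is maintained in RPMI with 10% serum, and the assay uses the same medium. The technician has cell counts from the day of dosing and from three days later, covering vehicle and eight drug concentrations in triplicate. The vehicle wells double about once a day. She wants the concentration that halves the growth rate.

A cell count can reveal growth inhibition only to the extent that the cells would otherwise have multiplied. A well starting with N cells and completing D doublings ends with N × 2^D. If a drug stops division entirely, the treated count divided by the control count is 2^(−D). When D is near zero, that ratio is near one, and even complete arrest looks like no effect.

This can happen when Met-amplified cells still require the ligand HGF, as some cells taken from tumors may once they lose their stroma. Serum, EGF and insulin may not replace it. Such cultures call for HGF from first plating and drug tests both with and without it. Evidence for the requirement is limited and varies between labs, so check control growth for each line.

Here the vehicle wells double daily in ordinary medium. D is about three, so complete arrest would leave about one eighth of the control count. These cells are not stalled for lack of ligand, and the usual analysis applies.

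1. Calculate each well's doublings as log2(final count/starting count).

2. Average the vehicle values, confirming that the replicates agree and the wells did not become confluent.

3. Divide each treated well's doublings by that average. One means unaffected growth, zero means no net growth, and a negative value means net cell loss.

4. Plot these ratios against log concentration and fit a sigmoid curve.

5. Read off the concentration at which the curve crosses 0.5. If it never does, report that the value lies outside the tested range.

6. Report the estimate with its uncertainty, the medium, the exposure time and the vehicle doubling time.

There is no reason to supplement this line. Added HGF could even reduce its sensitivity to the inhibitor. The technician can fit the counts she already has.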